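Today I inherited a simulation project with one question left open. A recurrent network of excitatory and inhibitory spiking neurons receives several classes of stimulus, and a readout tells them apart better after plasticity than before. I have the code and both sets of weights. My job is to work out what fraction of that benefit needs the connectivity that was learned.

I should compare the trained network with a random one that has its final excitation/inhibition balance and has never learned anything. Stronger inhibition can keep firing asynchronous and irregular, and that alone may deliver nearly the entire benefit.

Permuting the trained weights is tempting, but it breaks the fit between each neuron's drive and its inhibition. I would be counting any resulting damage as evidence for learning.

So I will measure g, the ratio of mean inhibitory to mean excitatory charge per spike, at both ends of training. I will sample weights from the original distribution, since the learned distribution would bring the same mismatch back, and scale inhibition by g_trained/g_initial. With identical inputs and plasticity off, I will check rates, irregularity and correlations, adjusting g if they differ from the trained network's.

Each frozen network then gets its own readout. My answer is (trained − matched) / (trained − initial) in held-out accuracy, with intervals over seeds. This approach has had little testing away from ceiling performance, so I will also make the task harder.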